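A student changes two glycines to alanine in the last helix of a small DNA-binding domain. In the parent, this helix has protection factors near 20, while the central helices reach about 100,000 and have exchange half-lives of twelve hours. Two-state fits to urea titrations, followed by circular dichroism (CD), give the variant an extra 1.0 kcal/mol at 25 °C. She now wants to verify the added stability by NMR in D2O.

**Question 1. How much slowing should she expect in the central helices?**

She should expect little, perhaps a few tens of percent. Although exp(ΔΔG/RT) gives about fivefold, that figure is best treated as a likely maximum. The low protection of the last helix shows that it opens far more often than the core. It nevertheless contributes ellipticity, and its transition can blend with the core's into a single sigmoid. Strengthening it can thus inflate the fitted global gain while hardly altering the opening that exposes the slowest amides. Had she altered a stable central helix, the CD prediction would have been a reasonable starting point.

**Question 2. How should she collect the data?**

She should prepare to distinguish two very similar decays. Both proteins need the same series of two-dimensional spectra, concentrated between 3 and 36 hours, which is a quarter of the parent's half-life to three half-lives. The rates should be precise to about 5%. A few spectra over the following week will cover the possibility of strong slowing. She also needs one-dimensional spectra in the first minutes, because the larger changes probably lie among the short-lived amides near the alanines. Solution conditions should match those used for CD, and she should test whether either protein self-associates.

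**Question 3. How should she analyze and interpret the rates?**

She calculates PF = k_intrinsic/k_observed at each site. In the EX2 limit, where an opened site usually closes before exchanging, ΔΔG = RT ln(PF_variant/PF_parent). Only the most protected amides count toward global stability, and the others are reported as local effects. A hypothetical core ratio of 1.2 would mean just 0.11 kcal/mol.

Such a gap would suggest that she mainly stabilized one segment. Because support for that reading is limited, she should seek sharper amide lines, more helical chemical shifts, and slower protease cleavage there. She should not use the gap to correct other variants' CD values.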